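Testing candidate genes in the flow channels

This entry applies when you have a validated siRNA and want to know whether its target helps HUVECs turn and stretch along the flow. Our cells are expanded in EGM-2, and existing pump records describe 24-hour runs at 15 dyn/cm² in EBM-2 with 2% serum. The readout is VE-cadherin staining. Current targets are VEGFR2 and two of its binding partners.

The detail that matters is the EBM-2 in the reservoirs. With 2% serum, it lets HUVECs align and elongate despite VEGFR2 knockdown, which impairs both responses in M199.

1. Plate 100,000 cells/cm² on fibronectin for 48 hours to form a monolayer. EGM-2 is fine for this.
2. Assign every siRNA, including the control, to both M199 and EBM-2. This step matters most, because one medium alone can hide a requirement.
3. Match donor, serum (2%) and shear (15 dyn/cm²) so that only the base differs. M199 needs no growth supplement to reveal VEGFR2 dependence.
4. Change media four hours before the 24-hour run to let cells adjust.
5. Include Tie-2 knockdown, which suppresses both responses in either base and shows that the assay can detect a defect.
6. Fit ellipses to over 500 cells in at least five fields per channel. Report major/minor axis ratio, and keep parallel and perpendicular fractions separate to distinguish reorientation from disorder.
7. Test the medium-by-knockdown interaction before dismissing a target. Evidence for the VEGFR2 pattern is limited, and its partners may behave differently.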